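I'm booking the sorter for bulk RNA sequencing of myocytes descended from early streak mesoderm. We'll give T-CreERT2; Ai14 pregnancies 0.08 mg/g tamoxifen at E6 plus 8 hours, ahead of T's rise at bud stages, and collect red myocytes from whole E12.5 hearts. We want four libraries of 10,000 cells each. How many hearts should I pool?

That calculation assumes an early trigger selects early cells, although responsiveness increases afterwards. If a trigger persists, later arrivals can be marked more efficiently than its intended targets.

Your dose remains active for at least a day. Expect about 30% of the early, ventricular myocardium to be red, and nearly 90% of the later atrial and outflow myocardium, probably because stronger T supplies more Cre. However many hearts you pool, your "early" libraries will be mixtures.

Timing alone won't overcome that difference in driver strength, and an E5 dose gives only sparse label. Switch to Foxa2-CreERT2, which spares atria, and dose at E6 plus 21 hours after two-hour matings. Remove the outflow tract, which also labels, and discard blank hearts. You'll be sampling the Foxa2-derived part of the early cohort, so budget for about 10% ventricular coverage and set the pool size from one trial sort.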